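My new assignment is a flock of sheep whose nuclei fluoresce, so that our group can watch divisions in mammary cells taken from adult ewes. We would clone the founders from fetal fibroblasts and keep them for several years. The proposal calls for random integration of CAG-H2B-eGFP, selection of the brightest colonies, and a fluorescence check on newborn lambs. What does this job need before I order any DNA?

These ewes have to stay well for years, and every proposed check ends at birth. In pigs, randomly integrated CAG-H2B-eGFP with interferon-β matrix attachment regions and PGK-puro can label cells nicely, then cause disabling lameness, tremor and ataxia at three to five months. Too much fusion protein is one possible reason, and the extra elements are another.

I can't assume that disease or that timing in sheep, especially as established H2B-eGFP mouse lines exist. Still, it's an expensive risk, so my default is one targeted copy with just enough signal. In pigs, a heterozygous ACTB knock-in gives fertile animals free of the disease through at least two years. I'll adapt it and verify it in sheep.

First, I'll design an IRES-H2B-eGFP insertion in the sheep ACTB 3′ untranslated region, with 1 kb sheep homology arms. The stop codon and native polyadenylation signal stay intact. The donor gets no CAG, attachment regions, selection cassette or guide target.

Second, I'll start from the pig conditions, nucleofecting 5 × 10^5 fetal fibroblasts with 500 ng of circular donor and 500 ng of Cas9/guide plasmid. At 96 hours I'll sort fluorescent cells and plate 100 per 100 mm dish.

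Third, I'll confirm both junctions and the untouched allele by PCR, then film mitoses before booking nuclear transfer. The signal could be about half that of CAG, as in cultured pig cells, so I need to see it on our microscope.

Fourth, I'll check labeling in the lambs and house them with non-carriers. Someone unaware of genotype will score gait and tremor into adulthood. If only carriers falter, I'll suspend breeding, examine brain, spinal cord and muscle, and change designs. If both groups do, I'll look into feed, infection and housing. Homozygotes would need their own follow-up.

I'll order the targeting donor and schedule flock expansion after the adult examinations.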